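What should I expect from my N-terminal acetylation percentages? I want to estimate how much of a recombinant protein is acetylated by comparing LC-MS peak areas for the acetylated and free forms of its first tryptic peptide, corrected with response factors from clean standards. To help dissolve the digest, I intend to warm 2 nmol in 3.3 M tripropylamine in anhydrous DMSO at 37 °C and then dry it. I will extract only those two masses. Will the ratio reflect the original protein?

Expect a risk of overestimating acetylation. Tripropylamine contains trace propionaldehyde, which adds 40.031 Da to peptides under these conditions, in dry DMSO as well as water. Any free peptide converted to that product drops out of your denominator, while the acetylated N-terminus has no free amine to react. Neither drying nor an acidic gradient reverses the addition.

Before calculating anything, look for +40.031 Da on N-termini and lysines, including any lysine in the acetylated form. Keep it distinct from acetylation at +42.011 Da. Also process an aliquot with a non-amine base at matched pH. If that aliquot has the adduct too, look for another aldehyde source.

If the adduct is big enough to move your percentage, combine 12 μmol n-propylamine, 131 μmol tripropylamine and anhydrous DMSO to about 40 μL. Let this stand for 20 minutes at room temperature before adding your 2 nmol. The treatment clears the adduct with angiotensin II and ought to carry over, though your digest could need a different dose. Report the ratio only once your spectra show that the adduct is absent or negligible.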